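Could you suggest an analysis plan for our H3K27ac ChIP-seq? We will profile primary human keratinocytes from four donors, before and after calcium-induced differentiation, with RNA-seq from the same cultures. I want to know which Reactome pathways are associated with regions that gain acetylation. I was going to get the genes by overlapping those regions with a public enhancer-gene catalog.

Add a nearest-gene fallback for peaks the catalog doesn't link, and test it before relying on it. Keep the catalog's enhancer boundaries, assign peaks beyond 5 kb from a start site through supported links, and give all remaining peaks to the closest start site.

Overlap alone throws the unlinked peaks away. For Gene Ontology analysis of transcription factors in human cell lines with Poly-Enrich, catalogs need the fallback to significantly surpass nearest-gene assignment. Widening enhancers to 1 kb there also backfires far more often than it pays. Whether either effect extends to a histone mark or to Reactome is an open question.

Take a few of your peak sets and assign them four ways: by links alone, by links plus fallback, by links plus a fallback with shuffled genes, and by nearest gene throughout. Score how well each recovers the pathways induced in your RNA-seq.

Should the shuffled version match the real one, don't trust the added pathways. Should links alone match it, your original plan is fine. Adopt the fallback for all four donors if it comes out ahead.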